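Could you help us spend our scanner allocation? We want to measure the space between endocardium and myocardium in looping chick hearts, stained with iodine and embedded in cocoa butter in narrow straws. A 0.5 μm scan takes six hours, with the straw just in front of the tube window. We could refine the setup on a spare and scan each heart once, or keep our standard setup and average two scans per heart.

Your second option assumes that measuring an object leaves it unchanged, although it is delicate and sits for hours beside working equipment. Averaging reduces random noise. When acquisition itself gradually distorts the object, repeating it adds distortion and then blends different shapes.

In scans like yours, thin membranes can lose definition and collapse, probably through radiant heating. Twelve hours would give the endocardium more opportunity to do so. If it fell inward, you would overestimate its separation from the myocardium and take that for anatomy.

I would scan once, and make the refinement a heat shield of reflective Mylar. Wind a few close layers around the straw at the level of the heart, with the fastening out of view, and confirm that nothing touches during a complete revolution. The film costs very little X-ray signal. After equilibration, take two projections at the same angle several minutes apart, and try extra film or a larger gap if they differ. You need no averaging to smooth the cocoa butter, which is crystalline but appears even at 0.5 μm.

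Support for the film is only qualitative, so use your spare to judge the benefit, scanning it with the wrap before you scan it without.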